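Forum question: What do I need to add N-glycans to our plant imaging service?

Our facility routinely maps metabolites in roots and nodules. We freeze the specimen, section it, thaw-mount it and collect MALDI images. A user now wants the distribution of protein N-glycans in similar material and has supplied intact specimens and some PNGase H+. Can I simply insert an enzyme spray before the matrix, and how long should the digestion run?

Best answer: Two hours at 37°C in a humid chamber is enough, but tissue preparation matters more. With fresh-frozen plant sections, digestion can produce nothing you can annotate. The suspected reasons are loss of uncrosslinked glycoproteins and poor access to their glycans.

Make formalin-fixed, paraffin-embedded tissue your default for this service. Allow 24 hours in 10% formalin, process into wax, and cut at 7 µm onto indium tin oxide slides. Once they are baked, dewaxed and rehydrated, perform antigen retrieval by steaming for half an hour in citraconic buffer at about pH 3.

PNGase F protocols exchange that buffer for water next. Leave this out and dry the slides directly, because the optimum for PNGase H+ is near pH 2.6. Then spray the enzyme at roughly 100 U/mL, digest and apply CHCA.

Support comes mainly from nodules, and not every lab sees the same thing. Test your user's material first, looking for xylosylated and core-fucosylated sodium adducts within 3 ppm. Keep freezing specimens for metabolites, which wax processing extracts.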